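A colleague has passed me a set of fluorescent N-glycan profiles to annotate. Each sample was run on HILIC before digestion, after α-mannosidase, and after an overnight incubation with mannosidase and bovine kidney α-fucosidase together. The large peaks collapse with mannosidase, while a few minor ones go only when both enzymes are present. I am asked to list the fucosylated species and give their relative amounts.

What catches my eye is a tissue-purified enzyme left overnight with very little substrate. Under those conditions a trace impurity can matter, and this fucosidase may hold up to about 0.2% β-N-acetylglucosaminidase. Once that removes a protective GlcNAc, mannosidase can consume the arm beneath it. Listing every vanished peak as fucosylated would therefore inflate fucose at the expense of hybrid and truncated complex glycans.

Two results must come before my list. One is a digest with glucosaminidase by itself, which will move peaks that end in GlcNAc. The other is mass spectrometry, which separates a fucose increment of 146.06 Da from a GlcNAc increment of 203.08 Da and shows whether both occur. Fucose confirmed by mass stands regardless of enzyme purity.

I cannot assume this particular vial is at fault, but a matched incubation with a non-fucosylated, GlcNAc-capped standard would tell me. Meanwhile, I will report these peaks separately as unresolved and measure them in the profiles recorded before digestion.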